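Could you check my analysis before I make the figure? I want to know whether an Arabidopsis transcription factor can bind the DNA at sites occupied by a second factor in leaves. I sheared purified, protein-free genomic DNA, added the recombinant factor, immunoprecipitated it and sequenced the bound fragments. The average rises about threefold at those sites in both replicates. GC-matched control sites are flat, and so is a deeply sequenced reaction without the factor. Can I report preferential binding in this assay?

Yes, go ahead. A bump this size is suspect in cellular ChIP, where accessible chromatin can release extra DNA and matched input must be profiled. You removed the proteins before shearing, so there was no chromatin to cause that bias.

Scale the libraries for depth, plot the test and control averages alongside the reaction lacking the factor, and compare central-window counts between site groups in each replicate. Describe the result as preferential binding in vitro. Whether the factor occupies those sites in leaves is a separate question.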